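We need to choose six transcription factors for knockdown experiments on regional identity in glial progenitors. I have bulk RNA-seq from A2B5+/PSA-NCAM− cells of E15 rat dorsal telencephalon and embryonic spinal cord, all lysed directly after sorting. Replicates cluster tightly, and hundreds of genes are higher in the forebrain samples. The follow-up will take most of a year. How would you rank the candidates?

Most people would rank by fold change and adjusted p-value, but here that would largely select neuronal genes. Only about one in five cells from that dorsal sort is a candidate progenitor. The others are postmitotic neurons with the same surface phenotype, so re-sorting with narrower gates would reproduce the problem.

Rebuild the comparison before choosing targets. Check new isolates for βIII-tubulin, then grow them on fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. Over about seven days, passage twice and throw away unattached cells. Neurons are lost because they adhere and survive poorly under these conditions. Harvest once a sister culture shows no βIII-tubulin+ cells among 300, and verify in parallel wells that the cells make oligodendrocytes and astrocytes but no neurons.

Give the cord cells identical treatment, even if they start clean, or region will be confounded with culture. Now rank transcription factors by effect size and consistency. These will be differences between expanded cells, so confirm your six in progenitors in tissue sections before starting knockdowns.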